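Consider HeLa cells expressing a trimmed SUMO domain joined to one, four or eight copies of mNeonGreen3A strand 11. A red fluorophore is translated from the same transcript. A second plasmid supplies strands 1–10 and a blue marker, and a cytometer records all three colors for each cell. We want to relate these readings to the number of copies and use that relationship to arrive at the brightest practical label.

Green light arises when an accessible strand binds the large fragment and the completed barrel matures. For P tagged molecules with n strands each, the signal is approximately G = P × n × f × q, where f is the fraction of strands complemented and q is the brightness per barrel.

Red signal R tracks expression, so G/R approximately cancels P, provided the fusions are similarly stable. Define B(n) as the median G/R in blue-positive cells. If q stays constant, the gain is B(n)/B(1) = n × f(n)/f(1).

Simply adding copies assumes that f holds steady. For native mNeonGreen3A, expect four copies to be little better than one, as though f had fallen by about two thirds. Spacers and excess partner do not cure this. The probable cause is hydrophobic association between repeats, though the support is only a moderately confident structure prediction. The procedure follows from these terms.

1. To raise f while preserving q, find residues that make contacts in a model of the free array but matter little in the barrel. This points to the strand's tail, an aspartate and two methionines.

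2. Delete that tail throughout, leaving positions 1–13. Try one or two added terminal aspartates for repulsion, each with or without the more polar tyrosine replacing phenylalanine 12. Preserve the five-residue glycine-serine spacers.

3. Keep the SUMO fusion, because unfused arrays are dim. Arrays that resist synthesis can be doubled through BglII/BamHI ligations.

4. Prevent partner supply from limiting f by transfecting its plasmid in fourfold excess, with total DNA constant.

5. Since B(1) contains no information about contacts between repeats, rank variants by B(4) or B(8), alongside native arrays. Since a small B(1) inflates gain, also compare B with the intact protein.

6. Check that the spectrum is unchanged and that high expressers lack aggregates. Do this at each length, because success at four copies does not guarantee success at eight.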